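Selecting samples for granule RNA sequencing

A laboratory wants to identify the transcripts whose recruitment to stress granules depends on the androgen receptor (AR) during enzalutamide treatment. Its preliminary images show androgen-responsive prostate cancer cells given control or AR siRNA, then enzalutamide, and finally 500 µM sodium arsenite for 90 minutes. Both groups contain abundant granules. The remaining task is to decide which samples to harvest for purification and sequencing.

The arsenite dose is about 25 times too high for this question. AR knockdown only delays assembly, and that difference disappears above about 100 µM or by about 75 minutes, so these samples could miss it. Before sequencing, repeat the imaging with 10 µM enzalutamide for 24 hours followed by about 20 µM arsenite. Enzalutamide sensitizes the cells, so use the lowest dose at which the combination produces granules while neither treatment does alone. Image at 30, 60 and 75 minutes, since timing may vary between lines, and harvest while knockdown cells still lag.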